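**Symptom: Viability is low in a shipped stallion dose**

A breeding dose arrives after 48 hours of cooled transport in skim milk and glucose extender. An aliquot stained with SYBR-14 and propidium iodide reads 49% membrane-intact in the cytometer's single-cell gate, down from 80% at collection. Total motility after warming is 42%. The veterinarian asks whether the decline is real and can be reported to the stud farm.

**Likely cause:** The sperm have lost membrane integrity during storage or transport.

**Reasoning:** Live staining gives falsely low viability when motile sperm agglutinate, as happens in capacitating media containing albumin, bicarbonate and calcium. The gate then excludes living cells in clumps, and viability typically lands far below motility. This dose, however, is in milk-based extender, where that bias is not expected. The readings agree as well: 49% intact minus 42% motile is plus seven points, which fits a small population of living but immotile sperm.

**Action:** Keep the ordinary live stain. There is no reason to add fixation and disaggregation.

1. Review the routine controls, confirming that killed sperm fall in the propidium iodide-positive region and that debris is excluded.
2. Calculate viability as intact sperm divided by all gated sperm, multiplied by 100.
3. Report 49% intact and 42% motile, together with the collection value and time in transit.
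4. Ask the farm about cooling, packaging and dilution, and whether this stallion's semen usually declines so much over two days.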